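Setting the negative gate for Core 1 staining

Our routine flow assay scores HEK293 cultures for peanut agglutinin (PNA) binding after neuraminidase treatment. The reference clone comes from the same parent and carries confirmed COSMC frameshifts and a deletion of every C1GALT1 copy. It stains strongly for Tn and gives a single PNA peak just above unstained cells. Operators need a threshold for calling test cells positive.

1. Accept this clone as the negative reference. Cells lacking only COSMC may retain Core 1, apparently because COSMC2 weakly chaperones the synthase. This clone also lacks C1GALT1, so that route cannot operate.

2. Digest and stain it alongside the test cultures, using identical instrument settings, so that their backgrounds are comparable.

3. Place the gate at the upper edge of its PNA peak. Its small shift from unstained cells represents binding unrelated to Core 1.

4. Score cells above the gate as positive. The reference needs no further editing.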